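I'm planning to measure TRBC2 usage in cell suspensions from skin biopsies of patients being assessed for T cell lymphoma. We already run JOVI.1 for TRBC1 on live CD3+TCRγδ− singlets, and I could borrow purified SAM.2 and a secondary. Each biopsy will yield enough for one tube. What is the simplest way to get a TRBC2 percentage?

Put both stains in that tube. TRBC1 alone can show spurious dim subsets, and some tumors stain for neither chain, so subtraction is only a fallback for healthy cells with two clean peaks.

Choose the clone carefully, too. On healthy cells, indirect SAM.2 finds fewer positives than JX1.1, and rescaling to single positives leaves bias. Results vary between labs, and the ranking isn't established in patients. Require two distinct clusters with few unassigned cells in several healthy donors, then validate on skin suspensions. Use the best-separating pair and divide by all αβ T cells.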